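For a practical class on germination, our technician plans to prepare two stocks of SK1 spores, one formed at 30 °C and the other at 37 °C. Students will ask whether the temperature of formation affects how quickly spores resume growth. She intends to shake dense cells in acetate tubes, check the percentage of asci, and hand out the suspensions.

Her hot stock would probably consist mainly of unsporulated cells. At 37 °C, expect SK1 to yield under a tenth asci in liquid, but three quarters or more on plates.

She should concentrate each 5 mL YPD overnight, grown at 30 °C, into 450 µL of sterile water and spread 150 µL per plate (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). So that students compare temperature alone, she should make both stocks this way, allowing ten days of incubation before counting asci.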